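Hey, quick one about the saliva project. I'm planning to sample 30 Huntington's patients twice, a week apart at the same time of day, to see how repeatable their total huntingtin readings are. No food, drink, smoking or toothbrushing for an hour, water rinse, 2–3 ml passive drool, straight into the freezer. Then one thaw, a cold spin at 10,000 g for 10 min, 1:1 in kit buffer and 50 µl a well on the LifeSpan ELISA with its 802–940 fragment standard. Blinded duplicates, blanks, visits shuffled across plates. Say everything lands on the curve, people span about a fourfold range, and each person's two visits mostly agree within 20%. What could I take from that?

The ELISA converts antibody binding into a concentration by comparison with a fragment standard. Saliva components could shift that signal, but a steady bias would affect both visits alike, and one that varied much between visits would have spoiled the agreement. Interference therefore wouldn't undo a finding about repeatability.

You could conclude that the readings are repeatable over a week under your collection protocol. Differences mostly within 20% are small against a fourfold spread, so one sample places someone fairly reliably as a high or low reader. Report the intraclass correlation, within-person CV and Bland–Altman limits on log values, in fragment-standard equivalents. Those limits tell you how large a later change must be to exceed ordinary weekly variation.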